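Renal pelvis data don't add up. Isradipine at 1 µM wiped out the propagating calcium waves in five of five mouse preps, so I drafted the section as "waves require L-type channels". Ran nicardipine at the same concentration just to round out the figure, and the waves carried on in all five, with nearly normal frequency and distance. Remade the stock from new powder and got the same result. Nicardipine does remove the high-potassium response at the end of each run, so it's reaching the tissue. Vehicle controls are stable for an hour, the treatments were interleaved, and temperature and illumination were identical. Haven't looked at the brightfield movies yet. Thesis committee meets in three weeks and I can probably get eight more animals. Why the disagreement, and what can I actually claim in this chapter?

Both results can be real, because dihydropyridines aren't interchangeable. Nicardipine may spare Cav1.3, which is expressed in mouse renal pelvis and is less sensitive than Cav1.2. Isradipine may block Cav1.3 better, but also inhibits T-type channels at around micromolar concentrations. Which explanation applies is unsettled.

Dihydropyridine block strengthens with depolarisation, so abolishing a sustained high-potassium response doesn't prove block during brief action potentials. That test also comes last, after the longest exposure.

Watch the brightfield movies first. Continuing contractions in nicardipine would fit incomplete block. Waves in motionless tissue might arise in atypical smooth muscle cells. Check isradipine too, since contractions can outlast detectable waves.

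Then run these pilots with matched vehicle controls, measuring frequency and distance proximally and distally:

- In three animals, apply nicardipine in tenfold steps from 10 nM to 10 µM, for 20 to 30 minutes each. Wave loss supports incomplete block, although selectivity falls at 10 µM.
- In two, titrate fresh isradipine from 1 nM to 1 µM. Block at low nanomolar concentrations favours L-type channels.
- In three, titrate the T-type blocker TTA-A2 alone from 10 nM to 10 µM. Fewer or shorter waves by 1 µM support a T-type contribution without identifying isradipine's target.

Spare tissue could go to 1 to 10 µM nifedipine, but its effects vary too, so it won't break the tie.

For now, title the section "Isradipine-sensitive waves" and write: "Propagating waves were undetectable in 1 µM isradipine (5/5) but persisted in 1 µM nicardipine (5/5), despite block of the high-potassium response." Drop "require" unless both drugs suppress them below 1 µM. Persistence doesn't establish L-type independence either. Show the committee both results, with Cav1.3 block, T-type block or both as candidates. Assigning a subtype would take cell-specific deletion or dihydropyridine-insensitive mutants.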